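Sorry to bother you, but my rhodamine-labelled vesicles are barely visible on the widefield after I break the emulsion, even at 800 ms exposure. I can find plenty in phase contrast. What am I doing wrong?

You may be looking at leftover oil droplets, which stand out in phase contrast, or the dye may have stayed with the oil and surfactant. First, though, image a drop of diluted dye stock. If that is dark too, check the lamp, light path and filters (about 560 nm excitation and 580 nm emission for rhodamine-PE), then try fresh dye.

Next, make a batch with about 10 µM fluorescein-dextran inside and image before and after release. Real vesicles will have green interiors. If few do, collect only the upper aqueous layer, avoiding the interface.

If the oil glows red, reduce any Krytox, which can extract rhodamine, or change dye. If rims are dim throughout, use 0.5 mol% labelled lipid. Focus in phase contrast, since long exposures bleach them quickly.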